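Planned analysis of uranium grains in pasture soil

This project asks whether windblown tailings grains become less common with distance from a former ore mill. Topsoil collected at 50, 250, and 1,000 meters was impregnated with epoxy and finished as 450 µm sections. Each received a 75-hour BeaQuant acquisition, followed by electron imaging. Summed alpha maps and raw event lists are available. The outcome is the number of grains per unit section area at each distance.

Distances will be compared only after every hotspot has been checked for a constant count rate. Sections this thick can carry air pockets that imitate faint grains, making a more porous soil seem more contaminated. Such spots survive repositioning and cannot be dependably removed by energy or brightness.

Each spot's events will be grouped into 25 three-hour bins, starting from time zero, and plotted as fractions of its total. Uniform traces will be classed as steady sources. Traces that grow for about 4–10 hours and then stabilize will be flagged as probable air pockets, and declining ones as probable dust or discharges. Erratic traces will also be flagged.

Variation will be assessed with χ² = Σ(n − m)²/m, using raw bin counts n, their mean m, and bins minus one degrees of freedom. Bins will be combined until m exceeds five, and sparse, flat traces will stay unresolved.

Electron overlays will locate pits, and elemental maps will check for uranium. Ambiguous sections will be thinned below 100 µm and remeasured, at the cost of some grains. We will tabulate each class with thickness, noting that counts cover only about the upper 20 µm.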